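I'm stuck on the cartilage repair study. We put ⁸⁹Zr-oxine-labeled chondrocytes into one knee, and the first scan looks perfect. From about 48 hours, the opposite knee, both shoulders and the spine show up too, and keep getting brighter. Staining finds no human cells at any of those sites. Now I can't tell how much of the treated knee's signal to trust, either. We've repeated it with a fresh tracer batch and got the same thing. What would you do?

This is most likely zirconium released from leaking or dying chondrocytes. Free ⁸⁹Zr binds bone, especially near joints, which explains your negative staining. The treated knee's bone will take it up too, so later scans can't establish cell survival.

1. Repeat with and without deferoxamine, which gets much of the released zirconium excreted before it binds bone. In mice, with approval, give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. Pilot it, since it may work less well inside a joint and iron depletion could alter repair.
2. Reanalyse existing scans with CT, separating the implant from bone. The opposite knee gives only a rough background, since injury increases uptake.
3. Culture labeled and unlabeled cells, with and without deferoxamine, measuring viability and supernatant activity through 72 hours. If labeling kills them, reduce the activity and oxine per cell. If healthy cells leak, try surface labeling with ⁸⁹Zr-DFO-NCS.
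4. Check treated knees by human Alu qPCR and staining, since cells may die only after implantation. Include a killed, labeled cell control.

Trust the first scan for delivery, and use luciferase for longer-term survival, since labeled debris can persist despite chelation.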